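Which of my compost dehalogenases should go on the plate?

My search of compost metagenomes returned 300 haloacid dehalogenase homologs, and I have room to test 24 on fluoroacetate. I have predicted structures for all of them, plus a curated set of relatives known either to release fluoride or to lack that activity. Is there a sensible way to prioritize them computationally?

Most people would first rank by simulated halide-pocket compactness, then try picking a promising clade. Neither separates defluorinators reliably, and inspecting the pocket misses contributions from elsewhere, particularly the C-terminus. Instead, align your curated set and candidates at full length, one-hot encode the columns that vary, and train a random forest on the known activities. Check it against nearest-homolog predictions with entire clusters left out. If it performs well, give most wells to diverse candidates above roughly 0.8 probability. Validation remains sparse, so test several lower scorers too.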